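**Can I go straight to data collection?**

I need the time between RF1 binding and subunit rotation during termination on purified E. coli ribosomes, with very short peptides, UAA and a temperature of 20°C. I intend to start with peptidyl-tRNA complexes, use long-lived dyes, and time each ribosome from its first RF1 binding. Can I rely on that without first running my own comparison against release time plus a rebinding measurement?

Yes. You will be measuring the very interval you want, in the system where the need to do so is established. Under your conditions, rotation comes about 30 s after RF1 first arrives, even when RF3 is saturating. Rebinding bypasses the extra wait, and adding half a second for peptide release cannot restore it, so the comparison would not change your choice. Temperature does matter, with the added wait dropping to around a second at 30°C. Keep the sample at a steady 20°C and collect your data as planned.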